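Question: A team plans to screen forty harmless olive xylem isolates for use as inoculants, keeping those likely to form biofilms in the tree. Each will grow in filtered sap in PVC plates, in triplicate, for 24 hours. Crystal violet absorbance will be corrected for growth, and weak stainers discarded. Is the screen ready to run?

Model answer: Candidates are being judged on one material for a job they must do on another. Such a test can reject those whose grip depends on the real material, and correcting for growth cannot rescue them. With PVC standing in for olive vessels, useful colonisers could be thrown away.

The screen needs a pilot first. Sap in uncoated wells can give false negatives for biofilm, probably because there is no cellulose-rich wall. Coat glass overnight at 37°C with carboxymethyl cellulose–dopamine (20 mg/mL, plus 20 µL of 1 M NaOH per mL), then rinse three times. Use glass because the coating is untested on PVC, and even on glass its support is limited. Image several isolates in sap on coated glass, bare glass and PVC, each against cell-free blanks. If weak stainers improve with coating, screen all forty on coated glass.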